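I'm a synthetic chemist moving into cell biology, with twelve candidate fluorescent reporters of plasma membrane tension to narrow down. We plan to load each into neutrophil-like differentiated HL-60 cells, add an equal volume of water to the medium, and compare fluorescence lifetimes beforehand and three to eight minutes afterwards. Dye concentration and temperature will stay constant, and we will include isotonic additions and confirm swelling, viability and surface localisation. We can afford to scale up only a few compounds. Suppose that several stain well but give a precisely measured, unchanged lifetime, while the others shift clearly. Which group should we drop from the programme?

What would an unchanged lifetime tell me? It counts against a probe only if tension was actually raised during the measurement. Your controls deal well with mixing, dye dilution, temperature, cell death and internalisation. Precise measurements also make noise an unlikely excuse.

Does swelling establish that tension is high? Not by itself. Neutrophil-like cells store a lot of spare membrane in surface wrinkles. Halving osmolarity can at most roughly double their volume, which needs about 60% more apparent area, and the real demand will be smaller. Unfolding could supply that. These cells also regulate their volume and remodel their cortex within minutes. Tension could rise early and be near baseline by three to eight minutes, even in visibly swollen cells. A faithful reporter would then show no change.

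Are the shifting probes safer, then? Not necessarily. Adding water also lowers ionic strength and can alter membrane potential, curvature and lipid organisation. Any of these might change a lifetime. An addition of isotonic medium reproduces none of them. The screen could therefore favour probes that sense something else, while rejecting the ones you want.

How sure am I? I don't know that tension will have recovered in your cells. I do think it is plausible enough to make an irreversible cut unsafe. Fortunately, checking it needs no compound scale-up.

I would drop neither group yet. Have a collaborator measure tether force, by optical trap or atomic force microscope, before dilution and throughout your exact window. That force includes attachment to the cortex, but it is the most direct practical check. If it stays clearly raised, drop the unchanged group. If it does not, the shifting group is the suspect one, and I would rank all twelve again at a time or stimulus where the force demonstrably rises.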